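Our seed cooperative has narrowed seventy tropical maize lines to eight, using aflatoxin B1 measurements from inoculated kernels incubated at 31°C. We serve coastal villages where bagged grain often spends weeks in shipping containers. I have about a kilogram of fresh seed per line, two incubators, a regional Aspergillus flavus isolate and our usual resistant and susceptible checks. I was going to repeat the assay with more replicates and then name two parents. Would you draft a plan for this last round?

Put the extra effort into a second temperature. More replicates at 31°C cannot reveal whether resistance survives a hot container. At 35°C the fungus can still make ample toxin, and a previously resistant line may accumulate as much as your susceptible check.

1. Run one incubator at 31°C and the other at 35°C over the same days, with all eight lines and both checks in each. Adjust the hotter setting using container and field records.
2. Confirm germination and select intact kernels. Use 10 g per flask at 25% moisture, gas-permeable stoppers, the same inoculum and five days of incubation. Prepare at least three replicates, and do the whole run twice under your usual containment.
3. Add autoclaved kernels at each temperature. If heat raises toxin only in living kernels, suspect weakened resistance. If even dead kernels contain little, the fungus may be suppressed. Autoclaving can also damage wax and cuticle, so this does not isolate the embryo's role.
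4. Measure both aflatoxin and sporulation, since neither is a dependable guide to the other.
5. Verify that the checks differ at 31°C. Keep a hot run in which they meet, because that may be exactly the failure you need to detect.
6. Fit log-transformed values to line, temperature and their interaction, and compare lines within temperatures. Write down each line's highest mean toxin level, and favour the two with the lowest. If all eight fail hot, bring in more germplasm.
7. Separately assay your preferred lines with a shallow cut over the embryo, since damage can remove an intact kernel's advantage.

Loss of resistance in heat is documented for very little material, and its frequency and mechanism are unsettled. Your paired assay will show whether it affects these lines. You will still need field trials before claiming resistance in the standing crop.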